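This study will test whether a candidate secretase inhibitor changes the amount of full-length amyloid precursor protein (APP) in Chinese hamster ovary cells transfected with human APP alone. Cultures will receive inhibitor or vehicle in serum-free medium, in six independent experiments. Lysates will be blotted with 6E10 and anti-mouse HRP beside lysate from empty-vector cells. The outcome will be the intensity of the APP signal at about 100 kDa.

The empty-vector lysate will serve as the negative control. We considered whether more was required, because 6E10 blots can mislead when the tissue comes from mice expressing human tau. In PS19 hippocampus, a band appears at about 55 kDa in the absence of human APP, and in animals with both transgenes it could be counted as an amyloid-β oligomer. It is thought to reflect 6E10 binding to tau, although recognition of mouse IgG by the secondary has not been ruled out.

Our hamster cells express no human tau, the cultures contain no mouse IgG, and the outcome is measured well away from that size. The concern does not apply under either explanation, so the analysis will follow ordinary practice.

1. Cells will be washed and lysed identically, and equal amounts of protein will be loaded. Each gel will carry the treated, vehicle and empty-vector samples from one experiment.
2. A dilution series will establish the range in which signal is proportional to loading. Only unsaturated images within that range will be measured.
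3. Signal at about 100 kDa will be attributed to the APP construct if it is present in APP-transfected cells and absent or negligible in empty-vector cells.
4. An analyst unaware of treatment will measure that signal with a box of fixed size, covering both immature and mature APP if they resolve. Local background will be subtracted, and the result will be divided by the lane's total-protein stain.
5. Technical replicates will be averaged, giving one treated value and one vehicle value per experiment.
6. We will calculate the logarithm of the treated-to-vehicle ratio for each experiment, then report the back-transformed mean and its 95% confidence interval.

Lanes will be excluded only for technical faults, such as failed transfer, recorded before treatment labels are revealed. The study will proceed with the empty-vector control, without tau-only lysate or depletion steps.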